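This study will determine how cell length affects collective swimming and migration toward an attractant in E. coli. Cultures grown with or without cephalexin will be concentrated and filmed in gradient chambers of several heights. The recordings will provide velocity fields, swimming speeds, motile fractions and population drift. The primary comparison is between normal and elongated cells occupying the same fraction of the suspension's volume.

**Strain eligibility.** Cephalexin can strongly enhance Antigen 43-mediated aggregation, confounding shape with adhesion. Neither normal dilute swimming nor normalization excludes this. Both preparations will therefore undergo microscopy at the maximum density and recording duration. If Antigen 43 clumping occurs, both arms will use Δflu. Untreated mutants must match parental flow and chemotaxis, and treated mutants must remain dispersed and swim normally. No shape effect will be claimed until adhesion is excluded.

**Outcomes.** Locally measured volume fractions will span approximately 0.0005–0.1, with gradients verified by dye. The flow spectrum is E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), for transformed velocity ṽ and imaged area A. Collective amplitude is its excess over the dilute value at the high-density peak position. Chemotactic performance is drift/(motile fraction × v₀²), using swimming speed v₀ at each density. It will be normalized to each arm's dilute value and plotted against amplitude.

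**Interpretation.** Limited evidence suggests that doubling length weakens collective motion in deeper chambers and changes little under tight confinement. Tests will be two-sided and stratified by height.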